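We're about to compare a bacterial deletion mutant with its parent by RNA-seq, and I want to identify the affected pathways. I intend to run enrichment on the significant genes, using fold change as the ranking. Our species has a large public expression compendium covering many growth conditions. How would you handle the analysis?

A fold change arises from your perturbation acting on a gene that may be generally changeable or tightly constrained. Changeable genes show bigger shifts in several bacteria, and in M. tuberculosis this pulls enrichment toward their pathways. Check your organism by calculating each gene's variability across the compendium, corrected for expression level. If it correlates positively with your significant genes' absolute log fold changes, run enrichment before and after regressing it out. Which is more accurate remains unknown, so publish both, verify newly appearing pathways independently, and keep those that disappear under consideration.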